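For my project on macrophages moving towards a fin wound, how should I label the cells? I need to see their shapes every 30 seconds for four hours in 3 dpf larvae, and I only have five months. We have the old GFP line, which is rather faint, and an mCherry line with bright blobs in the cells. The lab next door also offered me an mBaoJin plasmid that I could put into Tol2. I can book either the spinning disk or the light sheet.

I'd start with the GFP line on the spinning disk. The fin is thin and easy to mount flat, so the light sheet offers little advantage. Incross the line, pick the brightest larvae and try 2 × 2 binning, which may be all you need. The mCherry blobs are probably protein accumulating in lysosomes, which is tolerable for tracking but poor for outlines.

In parallel, put mBaoJin with a CAAX membrane anchor under the mpeg1 promoter. Inject about 25 pg each of plasmid and Tol2 mRNA into one-cell mCherry embryos, then screen at 2 to 3 dpf and image those larvae directly. Mosaic labelling separates neighbouring cells nicely, and the red confirms their identity. Expect only a few labelled cells per larva, so inject plenty. If those cells are faint, raise the power or try mStayGold, which tends to be brighter than mBaoJin in mRNA-injected embryos, though you'd need to check that in larval macrophages. Don't depend on a stable line, as founders take about three months just to breed.

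Mount wounded larvae in 1% low-melting agarose with tricaine at 28 °C, freeing the fin tip. Start with a 20× or 25× objective, 2 µm steps over 40 to 60 µm, and 100 ms exposures.

Run one full four-hour pilot this week, comparing recruitment with wounded, unimaged siblings. If the GFP outlines hold up, collect your data with that line. If they don't, use the mosaics, and try the light sheet if bleaching or light damage is the limit.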